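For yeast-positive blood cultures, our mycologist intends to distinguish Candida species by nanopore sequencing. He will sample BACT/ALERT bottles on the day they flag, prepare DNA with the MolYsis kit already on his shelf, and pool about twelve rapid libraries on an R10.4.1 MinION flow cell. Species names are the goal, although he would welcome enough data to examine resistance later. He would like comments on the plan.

The extraction is the part I would change. MolYsis is a host-depleting kit, and like QIAamp DNA Microbiome it yields dilute, impure DNA and no usable sequence from positive broth in at least one laboratory. Such extracts are also reported to kill pores on loading. The potential reward is small, because a typical positive bottle gives only about one-third human bases, and complete depletion would increase microbial data by around 60%. Direct extraction is enough to identify fungi with his bottles and flow cells.

I recommend these steps.

1. Take 1–1.5 mL of untreated broth within 28 hours of the flag and extract it with the QIAamp BiOstic Bacteremia kit, which needs 1.5 hours.
2. Check the absorbance ratios. If A260/230 is less than 2.2 or A260/280 is less than 1.8, clean the DNA with 1.8× AMPure XP beads. This is said to help BiOstic extracts with low A260/230, but it will not save a MolYsis extract.
3. Sequence the rapid libraries as planned, without adaptive sampling.
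4. Remove human reads, for example with default NoHuman, and classify the rest against a database that includes the relevant yeasts.
5. Record the human fraction and fungal coverage for the first several bottles, since his may differ from the typical one.

Resistance work is more demanding. Fungi typically remain below the roughly 25-fold coverage needed for reliable gene detection even after 20 hours, and nobody has shown that depletion would fix this. If his bases are mostly microbial, he should pool fewer samples or sequence longer.

If they are mostly human and coverage is short, he could try a saponin method, which some laboratories say works. He should run equal amounts of pure, barcoded depleted and direct extracts from the same bottles on a spare flow cell, adopting depletion only if pores survive and microbial bases increase.

For species identification, I approve the plan with BiOstic replacing MolYsis.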